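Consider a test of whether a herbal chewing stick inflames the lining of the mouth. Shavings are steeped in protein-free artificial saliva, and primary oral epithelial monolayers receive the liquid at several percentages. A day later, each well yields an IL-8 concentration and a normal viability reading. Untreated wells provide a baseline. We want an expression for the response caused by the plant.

Most people would divide extract IL-8, E, by baseline, M. However, treated wells receive both plant and saliva. Writing B for saliva alone at the same percentage gives E/M = (E/B) × (B/M). Only E/B reflects the plant. In viable monolayers, B/M can grow with percentage to ten or more, though its size is uncertain. Therefore, measure B/M across 1–20%, fix saliva at the highest percentage within a preset tolerance of one, and report E/B. If none qualifies, steep in medium or remeasure blanks on 3D tissue, where IL-8 appears less affected.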